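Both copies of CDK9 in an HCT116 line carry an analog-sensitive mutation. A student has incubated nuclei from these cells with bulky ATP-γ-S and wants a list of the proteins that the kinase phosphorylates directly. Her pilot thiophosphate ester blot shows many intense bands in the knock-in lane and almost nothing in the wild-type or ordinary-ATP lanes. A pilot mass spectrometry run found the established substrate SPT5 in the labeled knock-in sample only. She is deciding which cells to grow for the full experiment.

Early in the reaction, specific label is roughly proportional to active kinase × vacant sites × time. A knock-in can therefore respond to inhibitor yet label too little for detection. Faint labeling and missing known substrates would call for expressing extra analog-sensitive kinase and confirming cyclin binding.

Here, the intense specific bands and the recovery of SPT5 show that this product is already large enough. Extra kinase would needlessly risk nonphysiological targets. She should grow the existing line, run at least two replicates, and keep sites found in every replicate and neither negative control.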